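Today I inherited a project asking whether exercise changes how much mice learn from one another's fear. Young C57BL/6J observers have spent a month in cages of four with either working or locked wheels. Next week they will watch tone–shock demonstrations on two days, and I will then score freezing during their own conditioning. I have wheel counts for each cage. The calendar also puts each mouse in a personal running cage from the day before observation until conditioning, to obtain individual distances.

Those personal running cages would leave every observer isolated before and between sessions. In C57BL/6J mice, isolation starting only a day before observation weakens later fear acquisition, so I could blunt the learning I am trying to compare. I will keep each foursome together on both nights, separating mice only for procedures and about 15 minutes before conditioning. Individual distances can wait until afterward. The evidence for this housing effect is limited, so I will also check that my grouped observers freeze more than matched controls whose demonstrators hear only tones.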